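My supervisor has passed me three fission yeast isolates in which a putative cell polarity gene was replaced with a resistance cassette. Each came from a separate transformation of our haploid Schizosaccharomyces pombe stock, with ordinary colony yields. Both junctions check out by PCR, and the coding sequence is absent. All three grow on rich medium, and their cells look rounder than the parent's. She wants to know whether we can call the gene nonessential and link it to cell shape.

Before relying on matching knockouts, I ask whether they could share something besides the deletion. In a heterozygous diploid they can, because editing or selection for survival may leave each clone homozygous across the same chromosome. That situation calls for comparing whole genomes with the parent and with control edits.

These deletions were made directly in a haploid. There is one copy of each chromosome and no heterozygosity to lose, so an allele-balance plot has nothing to show me. The standard reasoning applies.

I will streak the isolates beside the parent, measure doubling times, and record the length and width of dividing cells with the sample labels hidden. I will also put the wild-type gene back and see whether the rod shape returns. Suppressors and chromosome gains remain possible in haploids, but normal yields and uniform behavior give me no particular reason to pursue them unless colonies start to vary.

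I can tell her that the gene is nonessential on rich medium at the temperature tested. If the add-back rescues, I will also report its role in shape.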